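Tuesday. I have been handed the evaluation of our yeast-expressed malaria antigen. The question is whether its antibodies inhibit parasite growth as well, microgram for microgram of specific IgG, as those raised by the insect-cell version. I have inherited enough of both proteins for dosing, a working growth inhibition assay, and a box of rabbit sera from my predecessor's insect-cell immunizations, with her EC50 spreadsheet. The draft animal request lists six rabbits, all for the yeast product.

Could her box be my comparator? Sharing plates would control measurement drift, but her rabbits would still be another cohort. That alone can shift potency per microgram two- or threefold, enough to invent or conceal a difference. The evidence is slim, but I can check here.

I'll rewrite the request so that one batch is randomized to yeast protein, insect-cell protein on its original regimen, or negative control, all immunized together. Only these animals enter the comparison. Her sera, rerun against her spreadsheet, will test for drift or deterioration. If they pass but disagree with my fresh insect-cell group, I'll suspect cohort or lot.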